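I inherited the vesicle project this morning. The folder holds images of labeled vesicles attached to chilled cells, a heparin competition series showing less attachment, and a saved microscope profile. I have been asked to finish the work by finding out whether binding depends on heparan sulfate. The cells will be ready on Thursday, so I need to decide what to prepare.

My instinct is to look for a drop, but the folder only tells me about heparin, which is more heavily sulfated and less selective. The real chains could be keeping vesicles away. With fibroblasts, losing them from either surface can double binding or a little more. That doesn't hold in every lab or system, so I must find our direction myself.

The saved profile is my biggest risk, then. If controls already sit near the ceiling, a large gain will look like almost nothing. I'll tune on a digested coverslip and make sure everything from one tenth to fivefold control reads linearly.

Cells will get heparinase I at 1.2 and III at 0.6 milliunits/mL for an hour at 37°C. A separate vesicle aliquot gets half that overnight at room temperature, followed by size exclusion and recounting. Each needs a mock and proof of removal.

After cold binding, I'll average ln(treated/mock) for fluorescence per nucleus over independent runs, t-test against zero, and exponentiate. If it's reliably above one, I'll report a barrier.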